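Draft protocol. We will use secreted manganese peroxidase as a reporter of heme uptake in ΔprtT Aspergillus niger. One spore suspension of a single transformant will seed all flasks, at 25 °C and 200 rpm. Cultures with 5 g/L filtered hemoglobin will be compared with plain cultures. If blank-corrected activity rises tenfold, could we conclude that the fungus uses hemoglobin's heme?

Comments. Differences in gene copy number are no concern, since every flask holds the same transformant.

The plain cultures, however, lack an entire molecule, while the claim concerns one part. Omission removes physical presence along with chemistry, and confuses their effects. In test-tube ubiquitin tagging by the truncated ligase HUWE1, for example, product can depend on a carrier protein that cannot carry ubiquitin at all.

Here, grams of protein accompany the heme, so you could report uptake where none occurs. Heme-free soy or milk can give the same rise, even without prtT, and hemin may give none. Reports conflict, so establish what your strain does.

1. Add cultures with 5 g/L soy protein and 7.5 g/L skim milk, from 50 g/L stocks autoclaved for 15 minutes.
2. Do not rely on serum albumin, whose small gain can falsely implicate heme.
3. Test fresh hemin, alone and with soy, sampling daily for four days.
4. If heme-free protein matches hemoglobin, do not treat the rise as evidence of uptake.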